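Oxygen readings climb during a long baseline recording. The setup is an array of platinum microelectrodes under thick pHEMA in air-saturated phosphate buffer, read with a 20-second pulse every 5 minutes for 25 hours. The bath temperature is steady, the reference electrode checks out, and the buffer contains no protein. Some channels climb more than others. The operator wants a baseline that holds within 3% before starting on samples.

The likely cause is the number of measurements. Pulsing can enlarge the current beneath this coating even when oxygen has time to replenish. Daily growth is on the order of 65% at one pulse every 2 minutes, but only about 3% at one per hour. Depletion and poisoning would both lower the signal.

To fix it, space readings by at least kT/E, using percentage gain per pulse k, run length T and percentage tolerance E. A provisional k of 0.1 gives 0.1 × 1,500 / 3 = 50 minutes, so select 60. Avoid applying one correction to all channels, since their gains differ.

That default has limited support, so estimate your own from the baseline. Average the last 5 seconds of every pulse, regress magnitude on elapsed minutes, and take 100 × slope × interval / initial magnitude.

To confirm the diagnosis, run fresh groups of at least three sensors at 5 and 60 minutes for the whole 25 hours. Look for much less hourly drift but similar gain per pulse. Increase the spacing further if the baseline still misses the target.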